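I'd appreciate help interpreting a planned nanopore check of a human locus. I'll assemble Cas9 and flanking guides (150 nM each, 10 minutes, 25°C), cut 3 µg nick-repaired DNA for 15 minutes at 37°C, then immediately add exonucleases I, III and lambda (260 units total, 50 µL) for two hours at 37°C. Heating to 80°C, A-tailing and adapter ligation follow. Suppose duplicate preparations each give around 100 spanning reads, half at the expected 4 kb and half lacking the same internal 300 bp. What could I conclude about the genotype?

If a heterozygous call proved wrong despite agreeing duplicates, the cause would have to be systematic, either creating a convincing 3.7 kb molecule in both preparations or bringing one in from elsewhere.

The least visible step is the two-hour digestion, during which protection depends on Cas9 staying on the cut ends. If it dissociated or was displaced, the exonucleases would attack the target. However, Cas9 generally remains bound for hours after cleavage, and it is not deliberately removed here until the heating step. More decisively, lost protection would give missing reads or ragged ends. It would not remove the same internal 300 bp while preserving both flanks. Around 100 spanning reads per preparation show that enough molecules survived, and alleles with the same ends and such similar lengths should survive about equally. With no amplification, there is also no opportunity for an early PCR deletion product to take over half the library.

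The other possibility is that the guides capture a closely related second locus that naturally lacks the 300 bp. Duplicates would reproduce that faithfully. It would require both guide sites and nearly all the intervening sequence to be conserved, which is unlikely unless the target lies in a segmental duplication. Unique mapping of the spanning reads would settle this from the data already collected.

The supported conclusion is heterozygosity for an approximately 300 bp deletion relative to the reference, with one 4 kb allele and one 3.7 kb allele. Roughly 50 reads of each per preparation are ample, and the balance fits a constitutional heterozygote. The shared junction will locate the breakpoints, subject to any microhomology. If the missing segment is an Alu element, the variant may historically be an insertion carried by the reference, but the genotype is still heterozygous.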